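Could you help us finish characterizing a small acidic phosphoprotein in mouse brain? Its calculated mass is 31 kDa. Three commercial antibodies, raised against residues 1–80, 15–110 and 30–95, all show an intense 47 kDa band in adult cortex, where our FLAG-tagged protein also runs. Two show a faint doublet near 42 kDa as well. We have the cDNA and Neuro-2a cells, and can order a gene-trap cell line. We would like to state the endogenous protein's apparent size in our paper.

Keep the 47 kDa band and both members of the doublet as candidates. Your immunogens overlap, so the antibodies could share one abundant off-target. FLAG can slow a protein more than its mass predicts, so your standard could point to that same wrong band. Step 4 below matters most.

1. Add an antibody against the C terminus. Keep the others, since an antibody with extra bands can still detect the right one.

2. Transfect Neuro-2a cells with tagged cDNA, untagged cDNA and empty vector. Run them together and probe for the protein itself. Use the untagged position as your reference, and distrust any endogenous candidate above a longer, similarly modified tagged product.

3. Consult mRNA data and collect the brain region and age with the highest expression, giving weak antibodies a fair chance.

4. Probe equally loaded parental and knockout or knockdown lysates with all four antibodies. Look for a band that weakens with every one. Measure depletion yourself, because gene traps can still produce full-length transcript.

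5. If you cannot get a clean knockout, add a species whose protein differs within one immunogen. The candidate should be missing with that antibody but visible with one against a conserved region. Enrich on phosphate-affinity beads first, so that low abundance doesn't explain the absence.

6. Assign the band that tracks depletion, is detected through unrelated regions and agrees with the untagged position. If the doublet qualifies, purify each band and test for phosphorylation by mass spectrometry. Call bands that withstand effective depletion probably nonspecific.

The evidence behind this approach is narrow, resting on one acidic, largely disordered protein and imperfect depletion. Your own tagged and untagged lanes must therefore establish any shift. Don't subtract a fixed tag correction or presume the doublet is genuine. If the controls remain inconclusive, publish the apparent sizes with their identities unresolved.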